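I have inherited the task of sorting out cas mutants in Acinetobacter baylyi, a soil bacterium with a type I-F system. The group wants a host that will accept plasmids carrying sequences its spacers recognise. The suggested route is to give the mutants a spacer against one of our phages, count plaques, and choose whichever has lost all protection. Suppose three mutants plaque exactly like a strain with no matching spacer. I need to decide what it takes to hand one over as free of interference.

A quick verdict would call all three inactive, and I could end up handing over a host that still rejects most of the group's plasmids. In E. coli type I-E, a weakened variant can show no protection against plaques while lowering transformation by a target plasmid about tenfold. Whether that carries over to type I-F is unsettled, so I will regard my three as unresolved and measure transformation directly.

I need an empty vector, the same vector with the protospacer and a functional PAM, and an escape version with one protospacer mutation that abolishes targeting. All three have to be compatible with the plasmid carrying my guide. If a mutant lacks its processing nuclease, I must supply guides independently of processing, and a terminator-ended transcript is the first thing I would try here.

The cas genes need to be expressed before I make the cells competent, in the parent as well as the mutants. Any inducible copies get their inducer at that stage, starting at 1 mM each for IPTG- and arabinose-responsive promoters.

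I will electroporate 10 ng of each plasmid separately into each strain, select for the incoming marker, and work out colonies per microgram. I want at least three repeats.

The comparison that matters is between plasmids within one strain. A mutant could simply make poor competent cells, or dislike the insert, but either problem would affect the escape plasmid too. A shortage of colonies with the target alone means that interference remains.

Since this is a different system, I will read the controls first. I expect the parent to restrict the target and the escape plasmid to perform like the empty vector. If either fails, I will examine cas induction and the DNA preparations.

With the controls in order, I will reject any mutant with a target-specific drop. I will hand over one that accepts all three plasmids equally, recording its interference as undetectable under these conditions.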